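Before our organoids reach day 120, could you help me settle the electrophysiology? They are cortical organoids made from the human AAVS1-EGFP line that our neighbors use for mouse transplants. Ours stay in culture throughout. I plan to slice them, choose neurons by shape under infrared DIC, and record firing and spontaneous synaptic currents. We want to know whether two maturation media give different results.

Your plan is fine as it stands. The trouble with this kind of line arises when green fluorescence decides which cells get recorded. In human cortical progenitor grafts in mouse cortex, some human neurons have weak or absent EGFP, going by sections examined without a count, so an experimenter using green to tell donor from host overlooks them.

You are choosing cells under DIC in tissue that is entirely human. A dark neuron is as likely to reach your pipette as a bright one, whether its reporter was silenced, was never expressed, or simply faded. There are also no host cells to distinguish from your own.

Run the usual comparison. Slice age-matched organoids from both media, select healthy neuronal cell bodies at similar depths, and use the same recording solutions throughout. Measure firing with current steps and spontaneous events in voltage clamp, accounting for organoid and batch in the analysis. Go ahead at day 120, and report the results as properties of organoid neurons grown in each medium.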